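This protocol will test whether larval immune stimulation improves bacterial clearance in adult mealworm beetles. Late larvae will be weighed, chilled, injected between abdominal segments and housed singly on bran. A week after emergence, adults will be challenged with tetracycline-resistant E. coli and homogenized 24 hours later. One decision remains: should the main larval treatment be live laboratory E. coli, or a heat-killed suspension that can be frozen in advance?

Weeks will separate the dose from the measurement, and the candidates may not remain in the body equally long. When an effect is maintained by the presence of its cause, a short-lived dose can act strongly at first and still register as nothing later.

The frozen suspension cannot renew itself while the insect pupates. Used alone, it could understate what larval infection does, and a negative result would be hard to interpret.

Live cells are therefore the better lead. In Anopheles gambiae, larval injections of live E. coli or undegradable beads lower adult loads by roughly 60–80%, while heat-killed cells give almost no benefit, probably because they fail to persist. Beetles may respond well to dead bacteria, or may clear live ones before adulthood, so both possibilities need checking.

1. Pilot a live, tetracycline-sensitive strain to find a dose that permits normal pupation, and plate every inoculum.
2. Add untreated, sterile-medium and heat-killed groups, plus 1 µm microspheres to test lasting stimulation without infection.
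3. Count the challenge bacteria on tetracycline, so that the larval strain cannot inflate the totals.
4. Plate unchallenged adults on medium that allows the larval strain to grow and be identified, to learn whether it reaches adulthood.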